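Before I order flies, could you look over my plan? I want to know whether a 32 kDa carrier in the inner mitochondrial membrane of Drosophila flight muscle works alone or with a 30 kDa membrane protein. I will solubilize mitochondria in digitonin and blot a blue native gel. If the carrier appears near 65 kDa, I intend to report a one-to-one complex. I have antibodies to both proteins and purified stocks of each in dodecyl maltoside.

Find out first where the lone carrier runs in your extract. On blue native gels, detergent and lipid can roughly double the apparent mass of the yeast carrier AAC3 while it stays a monomer. If your carrier shares that behavior, it could reach 65 kDa without any partner.

Your stocks are in a different detergent, so they are poor standards as they stand. Match the extract's digitonin and lipid, or spike a little purified carrier into the extract. Run that beside untouched extract, the partner treated the same way, and a verified complex if you can prepare one. Keep the samples cold and blot whole lanes for both proteins.

Include dilutions of each protein to reveal self-association. Even soluble proteins can mislead: on 10% native gels, purified human SDHAF4, an assembly factor, forms a ladder and makes its complexes look much heavier. That result varies among labs, which is another reason to use your own standards.

Finally, co-immunoprecipitate from the extract. Report a complex only if the proteins come down together and the migration supports it.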